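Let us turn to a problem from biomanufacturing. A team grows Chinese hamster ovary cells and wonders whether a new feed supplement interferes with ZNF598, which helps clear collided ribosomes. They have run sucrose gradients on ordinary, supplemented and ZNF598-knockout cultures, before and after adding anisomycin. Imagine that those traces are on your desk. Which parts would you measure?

You might choose halfmers, those shoulders carrying an extra 40S. But human cells lacking ZNF598 still make them under anisomycin, so they can hide inhibition. Follow what the knockout suppresses, which is polysomes becoming both 60S and 80S. Express all three as fractions of ribosomal absorbance, and call each anisomycin-induced change Δ. Percentage inhibition is 100 × (Δordinary − Δsupplemented)/(Δordinary − Δknockout). Average those whose controls separate beyond noise. The evidence comes from one human line, so first check that the hamster knockout keeps polysomes higher, with 60S and 80S both lower.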